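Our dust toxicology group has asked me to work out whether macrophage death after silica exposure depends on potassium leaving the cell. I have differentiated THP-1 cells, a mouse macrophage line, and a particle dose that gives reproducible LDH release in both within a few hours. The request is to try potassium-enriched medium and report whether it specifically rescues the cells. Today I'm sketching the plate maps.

The customary layout pairs one large KCl addition with equimolar NaCl, but it assumes sodium does little. With amoebic killing, both sodium and choline chloride can protect enough to mask potassium's advantage. Silica may behave differently, so I'll measure what the controls do.

Each chloride gets a doubling series from about 1.5 to 50 mM added, with potassium sulfate at half strength to match potassium. Particles may demand much more potassium, so I'll extend all series together if necessary, stopping where salt alone causes injury. I'll record basal potassium, add salts just ahead of silica, subtract matching particle-free release, and express death relative to ordinary medium.

From sigmoid fits against added cation, I'll report plateaus and half-inhibitory concentrations with confidence intervals. Selectivity means that both potassium salts reach their midpoints together, reliably below sodium and choline. Each cell line needs the whole set, because the stronger control can differ between cell types.

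Even a clean shift won't prove efflux is the trigger. I'll also check that intracellular potassium falls before the membranes rupture.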